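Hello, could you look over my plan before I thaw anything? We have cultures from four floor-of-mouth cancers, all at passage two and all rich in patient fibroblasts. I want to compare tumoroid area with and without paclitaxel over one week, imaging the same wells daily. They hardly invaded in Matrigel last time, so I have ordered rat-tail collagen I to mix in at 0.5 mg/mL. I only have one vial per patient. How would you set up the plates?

Please leave the collagen out. Your fibroblasts will tug on it, and even at that concentration you could lose the gels around day five. Before they fail, contraction can reduce area in a way you would mistake for paclitaxel working. You can obtain invasion by feeding differently.

Before thawing, bank some conditioned medium. Bring cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 plus 10% fetal bovine serum, collect the liquid, centrifuge it, filter it at 0.22 µm and keep it pooled at −80°C. Your assay feed is half this and half complete Endothelial Cell Growth Medium 2. Avoid expanding your cells on plastic in endothelial medium alone, as the fibroblasts drop out.

Coat 96-well imaging plates with 30 µL of plain 4 mg/mL Matrigel per well, wait two hours, and deposit 5,000 cells as one 5 µL drop on top. Try refeeding every two to three days.

Experience with this setup is narrow, so carry untreated wells for all four patients to the end and inspect their gels before interpreting any decrease in area.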